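Picture a lactobacillus dotted with fluorescent particles that it was never meant to catch. These non-infectious blanks lack the protein recognised by its engineered binder, but they cling anyway, probably through sugars on their surface. Subtract that background, and you throw away part of the true capture.

Now picture a control mouse carrying DNA inserted so that its Atf4 gene can be deleted later. In one line, the insertion alone disables the gene, so deleting it seems to do nothing. Each time, a real effect is hidden because the supposed zero has an effect of its own.

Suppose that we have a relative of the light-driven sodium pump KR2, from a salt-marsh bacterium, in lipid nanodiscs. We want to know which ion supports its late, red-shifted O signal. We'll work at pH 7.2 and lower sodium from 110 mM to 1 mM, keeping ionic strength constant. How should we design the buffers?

Notice that keeping ionic strength constant means putting something in, and whatever we add might do sodium's job. Most of you would reach for potassium. It would then be our blank particle, or our harmless insertion. If the pump uses it, we'll underrate the effect of removing sodium and give trace sodium or protons undeserved credit.

Analogy can't tell us which ions a protein accepts. But KR2 can move potassium weakly, and probably owes a small O signal to it. The literature is divided, so we must test our relative.

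Make three matched buffers: high sodium, 1 mM sodium with bulky, non-transported N-methyl-D-glucamine, and 1 mM sodium with potassium. An excess in the third over the second points to potassium. Then measure currents under voltage clamp, because O amplitude can shift without transport shifting, and its absence doesn't establish proton pumping.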